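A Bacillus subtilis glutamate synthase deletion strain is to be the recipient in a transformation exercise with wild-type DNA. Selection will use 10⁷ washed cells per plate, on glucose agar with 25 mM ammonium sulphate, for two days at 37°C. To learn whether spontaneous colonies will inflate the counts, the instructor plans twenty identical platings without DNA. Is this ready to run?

The check uses a single, conventional substrate level, and such levels can hide abilities weaker than the one they were meant for. Indeed, this strain readily gives suppressors at 134 mM ammonium sulphate that it fails to give at 25 mM, probably because their substitute pathway is inefficient. Blank plates could not prove that no bypass exists.

The instructor, however, needs only the background under the exercise's own conditions. A mutant that cannot form a colony on the control plates cannot form one on the identical selection plates, and so cannot inflate the count.

The plan is ready. Keep the medium, inoculum and timing as stated, and take the mean count without DNA as the background.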